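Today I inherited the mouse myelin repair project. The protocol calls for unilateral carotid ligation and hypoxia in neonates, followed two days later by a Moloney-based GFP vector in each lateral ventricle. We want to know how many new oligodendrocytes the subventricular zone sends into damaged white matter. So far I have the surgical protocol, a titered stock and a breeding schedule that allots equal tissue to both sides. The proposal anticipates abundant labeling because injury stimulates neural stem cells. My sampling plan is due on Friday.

This kind of vector labels only cells that it can reach and that are dividing around the time of injection. Most are progenitors, which hypoxia-ischemia kills acutely. Stem cells resist and expand, but they are scarce, so I should budget for fewer green cells on the ligated side. That expectation rests on limited rat evidence at one injection time, and I need to check it in our mice.

First, I will collect pilot brains 48 hours after injection, while most labeled cells are still in the subventricular zone. Injured count divided by contralateral count gives me R. I need roughly 1/R times as much injured tissue, so an R of one third would mean tripling it. This decides the breeding schedule.

Second, I will measure R again at the final harvest. A low starting value points to fewer founders or very early death, whereas a later decline points to poorer survival or expansion. Ki67 staining at injection age and apoptosis staining afterward, in littermates, will help distinguish these.

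Third, I need hypoxia-only shams, because the opposite hemisphere also experiences low oxygen and may be an imperfect baseline.

Fourth, I will allow about three weeks for maturation, then stain with GST-pi for oligodendrocytes and GFAP for astrocytes. Faint and double-negative cells get their own categories, since they could simply be immature.

Fifth, I will tabulate every fate as both a count and a share of that hemisphere's green cells. The injured-to-contralateral count ratio equals R × (injured share / contralateral share), with R taken from equivalently sampled white matter at the endpoint. This matters most for our question, because an unchanged oligodendrocyte percentage could hide a large loss of labeled oligodendrocytes.

Finally, before writing that cells changed fate, I will ask whether oligodendrocyte founders or their offspring were just more likely to die.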